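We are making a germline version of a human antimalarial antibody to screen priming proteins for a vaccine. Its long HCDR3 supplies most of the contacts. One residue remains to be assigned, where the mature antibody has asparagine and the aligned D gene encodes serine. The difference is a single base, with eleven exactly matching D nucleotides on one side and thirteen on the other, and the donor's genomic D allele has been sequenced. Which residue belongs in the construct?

Revert the position to the D-encoded serine. This follows from how the loop is assembled.

Recombination trims the ends of the gene segments and adds untemplated nucleotides between them. A position near the D-J boundary can therefore come from D in one cell, from added bases in another, and from J in a third. At such a position, one donor's alignment cannot tell you what vaccine recipients usually carry, and you would take the commonest residue among matching junctions from unexposed people.

Trimming works inward from the ends, however, so the interior of the retained D segment is copied intact. Here the mismatch lies between eleven and thirteen matching bases. Random addition is very unlikely to have recreated either flank, so the codon was templated. The sequenced allele rules out an inherited variant, leaving somatic mutation as the explanation for asparagine.

Other naive cells using this stretch of the allele in this reading frame will also encode serine. Alignment settles the matter, and you can order the construct.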